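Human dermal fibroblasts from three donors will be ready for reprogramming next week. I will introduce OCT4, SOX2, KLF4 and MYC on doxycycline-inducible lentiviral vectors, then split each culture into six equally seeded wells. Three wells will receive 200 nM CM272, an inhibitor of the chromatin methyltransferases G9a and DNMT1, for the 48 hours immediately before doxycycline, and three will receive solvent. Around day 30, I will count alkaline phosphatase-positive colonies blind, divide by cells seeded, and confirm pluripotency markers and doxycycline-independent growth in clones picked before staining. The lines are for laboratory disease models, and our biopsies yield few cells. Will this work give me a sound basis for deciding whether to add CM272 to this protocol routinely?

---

The decision rests on whether a fixed number of scarce fibroblasts yields more usable lines with CM272. Could toxicity distort that? Inhibiting G9a and DNMT1 can slow division or kill cells, so treated wells might begin induction with fewer survivors. But the denominator is cells seeded, so any loss counts against the drug, exactly as it should when biopsy material is limiting.

These enzymes also help silence integrated viruses. Might CM272 simply raise expression from the lentiviral vectors? It might, and that would complicate a claim about mechanism. For adopting it in this same protocol, however, more good colonies are useful whichever way they arise. Transduction also precedes splitting, so both arms start with the same distribution of vector copies, and the drug cannot alter the initial delivery.

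Doxycycline, though, can sustain partly reprogrammed cells as well as start the process, and those cells can stain for alkaline phosphatase. Would the count then reward colonies that never become stable lines? That would worry me if staining stood alone. Here, picked clones must show pluripotency markers and grow without doxycycline, which tests that very possibility. Lasting methylation changes seem a smaller concern, since exposure lasts two days and is followed by weeks of extensive epigenetic resetting. The lines are also for laboratory models, where routine characterization is proportionate.

Are three donors enough? The wells measure technical scatter, while the donors provide the biological replication, each serving as its own control. If control wells gave about twenty colonies each, three would total sixty, with counting noise near thirteen percent. A doubling would stand out, although a ten percent gain would not. A large benefit repeated across donors is what would justify an extra routine step, and blind counting protects that comparison.

I am fairly confident that this design gives a sound basis for the decision. It measures the yield that matters to the laboratory and checks that the clones are genuine, so I would proceed as described.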